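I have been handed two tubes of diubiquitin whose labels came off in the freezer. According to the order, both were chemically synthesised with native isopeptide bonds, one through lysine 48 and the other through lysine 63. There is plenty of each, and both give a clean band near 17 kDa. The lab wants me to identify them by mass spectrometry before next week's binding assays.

I would normally boil in reducing buffer, run a gel and digest overnight, and the weakness of that routine is that it can strip ubiquitin from cysteine, serine or threonine. DTT cleaves thioesters, while heat and hours at pH 8 can erode oxyesters. For a scarce conjugate of that sort, I would denature at room temperature and check survival with charged E2 standards.

These dimers were built with isopeptide bonds, though. Those are stable amides, so the routine is fine and I need neither extra standards nor an acidic digest.

I will boil an aliquot of each, excise the bands and digest overnight with trypsin in 50 mM ammonium bicarbonate. Ubiquitin has no cysteine, so I can skip alkylation. After extracting with 50% acetonitrile and 5% formic acid, I will run LC-MS/MS with a blank between samples and search for +114.0429 Da on lysine. An accurate precursor and fragments placing diglycine on residue 48 or 63 will tell me which label goes on each tube.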